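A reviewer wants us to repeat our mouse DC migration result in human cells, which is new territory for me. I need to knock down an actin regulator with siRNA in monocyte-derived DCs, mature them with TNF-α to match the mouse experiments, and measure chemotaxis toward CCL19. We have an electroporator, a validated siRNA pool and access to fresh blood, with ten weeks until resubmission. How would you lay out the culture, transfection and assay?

I'd electroporate immature DCs on day 4, add TNF-α on day 6 and assay on day 8.

1. Isolate CD14⁺ monocytes from 80 to 100 mL of blood. Culture at 10⁶/mL in RPMI with 10% FBS, GM-CSF and IL-4 (50 ng/mL each).
2. Electroporate 1 to 2 million cells with 0.5 to 1 µM targeting or non-targeting siRNA, using your instrument's DC settings. Return them immediately to warm medium with cytokines. Include unpulsed cells, since electroporation can alter maturation.
3. On day 6, wash two or three times and replate at 5 × 10⁵/mL in fresh medium with GM-CSF and 20 to 50 ng/mL TNF-α, without IL-4. Even a little leftover IL-4 can blunt TNF-α's induction of CCR7, the receptor for CCL19.
4. On day 8, check knockdown by western blot, plus viability, CD83 and CCR7 to distinguish defective maturation from defective movement.
5. Load 10⁵ live cells in 100 µL into 5 µm Transwells over 600 µL of medium with or without CCL19 (pilot 100 to 1,000 ng/mL). After three hours, count migrated cells using flow counting beads.

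Allow three weeks for piloting and four for four to six donors, leaving three spare.

TNF-α alone can give modest human DC migration even with IL-4 removed, so pilot an arm with 1 µg/mL PGE₂ added as your fallback. If the protein persists, electroporate fresh monocytes instead. If your mouse phenotype appeared in 3D collagen, use that assay, because Transwells can miss it.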